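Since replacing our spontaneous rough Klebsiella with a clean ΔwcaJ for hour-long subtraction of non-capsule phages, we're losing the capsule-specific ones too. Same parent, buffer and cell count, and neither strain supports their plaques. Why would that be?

Most likely the two strains have different surfaces despite both looking rough. Even a clean ΔwcaJ may retain enough large polysaccharide to adsorb most of a capsule phage over an hour without plaquing, while other rough mutants bind almost none. Not every ΔwcaJ does, so check yours. Alternatively, your phages may bind exposed O-antigen, core or outer membrane proteins. The spontaneous mutant may lack that secondary receptor, as happens with galU or other mutations that affect both capsule and LPS.

The other real possibility is parental carryover or an incorrect construct. A small capsulated minority can remove plenty of phage without giving visible plaques. Streak for mucoid colonies, run PCR with flanking and internal wcaJ primers, and repurify if it is mixed.

Then test one known capsule phage against both mutants, the parent (pre-burst only) and buffer alone, titring supernatants at 5, 15, 30 and 60 minutes. Compare LPS-depleted polysaccharide from equal cell numbers by 12% SDS-PAGE with alcian blue. Large polymer in ΔwcaJ but little in the old mutant suggests residual capsule, which capsule antiserum or a specific depolymerase can confirm. Steady loss without polymer supports secondary binding. A silver-stained LPS gel and sequencing of the old mutant should help identify the difference.

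For the subtraction, use the longest exposure that spares your capsule phage, perhaps 5 minutes or less, and check that a non-capsule phage is still removed. If there is no such window, go back to the spontaneous mutant and use ΔwcaJ only to screen the resulting plaques. Keep some unsubtracted pool so that nothing rare is lost for good.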